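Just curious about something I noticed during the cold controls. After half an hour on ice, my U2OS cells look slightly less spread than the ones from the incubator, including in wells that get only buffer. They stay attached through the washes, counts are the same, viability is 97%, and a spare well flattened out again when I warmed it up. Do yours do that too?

I don't have cultures of my own, but that's a normal response for adherent cells such as U2OS. Cold depolymerises many of their microtubules and slows the actin turnover that keeps their edges extended, so they draw in a little and spread again on warming.

Your observations fit that nicely. It happens with buffer alone, it reverses, and you aren't losing or killing cells, so I'd carry on with the protocol as it is.

It could matter slightly if you quantify by imaging, because a smaller footprint can change the mean intensity per pixel. In that case, compare total background-subtracted signal per cell, summed through the stack if you use confocal.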